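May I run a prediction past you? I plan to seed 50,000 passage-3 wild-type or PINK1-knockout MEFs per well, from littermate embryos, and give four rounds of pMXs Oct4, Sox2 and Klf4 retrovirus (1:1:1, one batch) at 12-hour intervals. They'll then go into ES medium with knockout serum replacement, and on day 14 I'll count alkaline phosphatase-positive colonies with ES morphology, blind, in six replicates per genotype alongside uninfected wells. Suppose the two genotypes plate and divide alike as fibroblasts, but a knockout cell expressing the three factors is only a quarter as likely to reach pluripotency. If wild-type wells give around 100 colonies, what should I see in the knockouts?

The count responds to colonies that have both alkaline phosphatase activity and ES morphology. Alkaline phosphatase appears before full pluripotency, so partially reprogrammed colonies could dilute the difference if they formed equally in both genotypes. To turn a fourfold deficit into a twofold one, they would have to make up a third of the wild-type count. Omitting c-Myc, using serum replacement and requiring ES morphology all work against that, although Nanog staining would confirm colony identity. Without reprogramming, fibroblasts should give essentially no qualifying colonies, as the uninfected wells will show.

Unequal delivery of the factors could also change the count. However, pMXs transduction depends on cell division, and these cells plate and divide alike and receive the same virus batch, so a substantial difference is unlikely. At 100 colonies from 50,000 cells, or 0.2%, colonies should also be separate enough for the count to remain proportional to successful events.

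The knockout wells should therefore give about 25 colonies each, an efficiency of about 0.05%. Counting noise alone would put most wells between roughly 15 and 35, with some additional variation between wells. The fourfold reduction should be clearly visible across six replicates.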